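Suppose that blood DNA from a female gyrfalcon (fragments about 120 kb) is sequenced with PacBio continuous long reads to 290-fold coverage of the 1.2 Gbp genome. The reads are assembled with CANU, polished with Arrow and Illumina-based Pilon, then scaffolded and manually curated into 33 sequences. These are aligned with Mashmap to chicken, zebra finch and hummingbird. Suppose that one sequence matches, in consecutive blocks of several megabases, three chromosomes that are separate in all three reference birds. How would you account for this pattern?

The sequence most likely represents a real falcon chromosome formed by fusion of three ancestral chromosomes, which requires at least two joining events.

Chicken, zebra finch and hummingbird belong to widely separated lineages, and the finch is more closely related to falcons than to either of the other two. Their shared arrangement is therefore very probably ancestral. Fusion in the falcon lineage explains the pattern far more simply than identical splits occurring independently in each reference lineage.

An assembly misjoin could produce a similar alignment, but two false joins would have to arise in this one sequence and both survive curation. At 290-fold coverage with reads from long DNA, an ordinary junction is crossed by many individual molecules, while a false one tends to show clipped reads or abnormal depth, which curators look for. Fusions are also expected in this bird. Large falcons have only about 50 to 52 chromosomes per diploid cell, compared with about 80 in a typical bird, and that count comes from microscopy, independently of any assembler. A correct gyrfalcon assembly must therefore contain sequences that combine several ancestral chromosomes.

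Each multi-megabase block marks one ancestral chromosome's contribution, and the transitions between blocks give the approximate fusion sites, allowing for any later inversions. The result should be described as a fusion of three ancestral chromosomes in the lineage leading to the gyrfalcon.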